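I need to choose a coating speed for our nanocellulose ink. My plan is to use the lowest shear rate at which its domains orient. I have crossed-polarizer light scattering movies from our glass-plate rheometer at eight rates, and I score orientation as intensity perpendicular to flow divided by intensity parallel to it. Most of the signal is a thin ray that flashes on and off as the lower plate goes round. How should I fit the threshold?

The ray flashes as the plate turns, which suggests that a patch of glass may be supplying your score. Crossed polarizers do not exclude this, and a fit could give a threshold unrelated to the ink.

Step the empty lower plate through a full turn, imaging at each position with your movie settings, since one position could look clean. If the ray appears, clean and rerun. Mask remaining artifacts identically at all eight rates. Should that mask cover your perpendicular sector, the ratio is unusable, and you should base the coating speed on another measure, such as birefringence.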